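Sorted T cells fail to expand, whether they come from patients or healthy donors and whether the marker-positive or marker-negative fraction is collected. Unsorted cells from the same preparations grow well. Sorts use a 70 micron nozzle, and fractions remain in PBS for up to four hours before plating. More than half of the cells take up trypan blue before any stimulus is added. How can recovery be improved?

Your cells are dying during or just after the sort, most likely from hours in PBS on top of the high pressure used with the 70 micron nozzle. I would change both at once.

Use a 100 micron nozzle at about 20 psi and a low flow rate, with filtered cells at 5 to 10 million per mL in buffer containing 2% FBS and 25 mM HEPES. Collect into serum-coated polypropylene tubes holding 1 to 2 mL of HEPES-buffered medium with 20 to 50% FBS, and check that the stream hits the liquid. Stagger samples so each is plated within 30 to 60 minutes.

Spin at 300 g for 10 minutes and plate 50,000 to 100,000 live cells per round-bottom well. Rest them for a few hours, then add CD3/CD28 beads at 1:1 and 100 IU/mL IL-2. For only a few thousand cells, use irradiated feeders with PHA and IL-2.

Try this on a healthy donor first, comparing stained unsorted cells, sorted cells plated immediately and sorted cells held in PBS. Aim for over 85% viability. Death only after holding implicates the wait, while death in the unsorted sample points to staining or handling. If cells are still dead straight off the sorter, have the facility check for residual cleaning fluid, and fall back on magnetic separation.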